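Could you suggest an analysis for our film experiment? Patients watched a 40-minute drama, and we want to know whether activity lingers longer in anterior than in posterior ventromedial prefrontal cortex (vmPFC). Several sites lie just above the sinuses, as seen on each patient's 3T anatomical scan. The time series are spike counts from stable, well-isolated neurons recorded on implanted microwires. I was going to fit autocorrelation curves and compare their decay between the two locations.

Your plan suits these recordings. The location would give me pause if the time series were smoothed BOLD images. In those, vmPFC voxels with a low temporal signal-to-noise ratio (tSNR) can look slow, possibly because breathing and movement create sluggish fluctuations near steep magnetic field gradients. Findings on this vary, so anyone adding fMRI should check by plotting decay time against tSNR.

Your signal, however, consists of spikes from electrodes. The MRI only locates the wires, and field distortion near the sinuses cannot enter the counts. You have no imaging tSNR to adjust for.

Bin all neurons identically and compute each one's autocorrelation until it flattens. Leave out lag zero and the earliest lags affected by refractoriness. Fit A(t) = a·exp(−bt) + c, inspect the fits, and take 1/b as the time constant. Then compare anterior with posterior neurons in a model that groups neurons by patient, with your usual check on firing rates. Report the difference and its confidence interval as a comparison of how long firing persists during the film.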